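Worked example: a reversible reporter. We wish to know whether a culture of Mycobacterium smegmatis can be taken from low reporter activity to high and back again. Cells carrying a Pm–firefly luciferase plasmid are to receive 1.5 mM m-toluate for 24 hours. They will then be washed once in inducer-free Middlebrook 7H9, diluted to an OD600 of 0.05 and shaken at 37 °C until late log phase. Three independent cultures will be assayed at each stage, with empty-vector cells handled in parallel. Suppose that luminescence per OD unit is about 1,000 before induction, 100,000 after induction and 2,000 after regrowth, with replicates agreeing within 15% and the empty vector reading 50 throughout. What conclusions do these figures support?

Let's subtract the empty-vector reading first, which gives us 950 before induction, 99,950 after induction and 1,950 after regrowth. That is about a hundredfold rise and a fiftyfold fall, both far beyond the 15% spread. About 99% of the induced increase per OD unit has gone, although we finish at twice the starting level.

Could inducer have survived the single wash and kept the promoter on? If we leave roughly 1 to 5% of the old medium behind and then dilute about twentyfold, 1.5 mM becomes roughly 1 to 4 µM. That might sustain a little expression. To undermine the conclusion, though, it would have to hold the cells near their induced level, and our final reading limits all carryover effects to about 1% of the response.

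Could old luciferase still be contributing? Growing from an OD of 0.05 to roughly 1 or 2 gives us four or five doublings, or a twenty- to fortyfold dilution. Perfectly stable enzyme, with synthesis back at baseline, would leave a reading of roughly 3,500 to 6,000. Our 2,000 is comfortably explained by dilution plus modest turnover. So leftover enzyme could account for the small excess, and we have no need to invoke a promoter stuck on. Had full synthesis continued, activity per OD would have stayed high as the cells grew.

We can conclude that the culture goes from low reporter activity to high and back to low, with about hundredfold induction and a return to within twofold of baseline after washing and regrowth. The figures do not tell us how quickly transcription stops or what causes the small residual, but they support the reversibility we set out to test.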